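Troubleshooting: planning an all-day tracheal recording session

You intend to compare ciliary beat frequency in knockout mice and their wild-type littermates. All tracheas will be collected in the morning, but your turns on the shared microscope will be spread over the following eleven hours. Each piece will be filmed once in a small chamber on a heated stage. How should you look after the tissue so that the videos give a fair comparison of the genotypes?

The main thing to get right is the holding solution. Cilia stop within six hours in warm plain saline, which could pass for a severe phenotype. Complete medium prevents this but brings unnecessary cost and undefined ingredients. Sodium chloride, potassium chloride and glucose maintain frequency in fresh mouse trachea comparably for twelve hours.

1. Dissolve 8.77 g NaCl (150 mM) and 0.309 g KCl (4.15 mM) per liter. With potassium present, cells keep beating, and frequency and flow are normal for two hours.
2. Add 1.80 g anhydrous D-glucose (10 mM), since your session is longer than that. Without it, the beat slows by six hours. It probably provides fuel, although this has not been established.
3. Dissect in the same solution. Cold plain saline immediately costs about two fifths of the beating cells.
4. Hold the tissue at 37.5 °C without added CO₂, and image at that temperature in about 100 µL.
5. Keep the bath small and static, in which case no added calcium, magnesium or buffer is needed. The tissue may release its own, so large volumes, perfusion or heavy washing might change that.
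6. Film knockouts and littermates at matching times after dissection.

If afternoon frequencies exceed morning ones by roughly a third, that is expected. A rise occurs in complete medium too, and its cause is unresolved.

If only scattered cells move, do not be reassured by a normal frequency, because damaged tissue can beat at normal rates without moving fluid. Count beating cells and track 1 µm beads for ten seconds at 30 frames per second. Do this early, as flow slows by twelve hours even in complete medium.

Support for the recipe is preliminary and limited to frequency. Before extending it to other readouts, compare split specimens against L-15 with 10% fetal bovine serum across a full session. If you must refrigerate tissue for six to twelve hours, use L-15 with serum. For the warm session you have planned, use the two salts with glucose.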